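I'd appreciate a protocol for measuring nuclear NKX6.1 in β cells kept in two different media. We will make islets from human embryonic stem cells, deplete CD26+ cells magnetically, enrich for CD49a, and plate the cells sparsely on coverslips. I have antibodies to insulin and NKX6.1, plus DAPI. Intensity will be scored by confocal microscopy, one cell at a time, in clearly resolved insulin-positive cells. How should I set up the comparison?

Your two antibodies are enough. This sort causes trouble when a measurement of the whole fraction is credited to β cells. In one embryonic line and protocol, δ cells travel with the β cells and can make up about a sixth of the yield. The outcome varies from lab to lab, so anyone preparing a lysate should check their fraction with insulin and somatostatin. You, however, will score only clearly resolved insulin-positive cells. The δ cells in question have no insulin, so they never enter your measurement.

1. Divide each sorted preparation between the two media, using the same coating, density and culture time. Repeat with independent differentiations.
2. Fix and permeabilize all coverslips in the same way, and stain them together for insulin, NKX6.1 and DNA. Include a coverslip without primary antibodies for background, and single-stained coverslips for bleed-through.
3. Choose laser power and gain so that the brightest nuclei are not saturated. Hold those settings constant for both media.
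4. Pick fields without looking at the NKX6.1 channel, so that brightness does not influence your choice. Code the files to hide the condition.
5. Outline nuclei using DAPI. Accept a cell when its nucleus clearly belongs to an insulin-positive cell body, and leave out overlapping cells, as you intended. Apply one insulin threshold throughout.
6. Measure mean NKX6.1 intensity inside each accepted nucleus and subtract the background.
7. Summarize each medium within each differentiation, then compare those paired summaries. The differentiation is your replicate, because cells from one batch are not independent.

Report the result as nuclear NKX6.1 intensity in insulin-positive cells, and go ahead with your planned panel without any δ correction.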